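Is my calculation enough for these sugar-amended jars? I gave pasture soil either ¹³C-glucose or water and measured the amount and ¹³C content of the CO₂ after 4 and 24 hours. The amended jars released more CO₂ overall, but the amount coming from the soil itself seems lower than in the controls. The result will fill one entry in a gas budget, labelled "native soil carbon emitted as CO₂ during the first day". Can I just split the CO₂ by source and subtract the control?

**Best answer:** Yes. With A as the atom% ¹³C of the glucose or of the respired CO₂, calculate:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Do this for each replicate, using the CO₂ accumulated over 24 hours per mass of dry soil. That is your budget entry. Subtracting the water control gives the change caused by glucose, which you should report with its uncertainty.

This calculation can mislead when people use it to say how fast organic matter is being broken down. Microbes given sugar may respire it in place of soil carbon while still attacking organic matter for nitrogen. A claim about decomposition therefore calls for a parallel measurement of gross nitrogen mineralisation by ¹⁵N pool dilution.

Your entry, however, asks for carbon emitted as CO₂ during the first day, and you measured exactly that. No nitrogen result could change the number, so you need no extra jars. If the difference holds across replicates, write that glucose reduced native CO₂ emission over 24 hours.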